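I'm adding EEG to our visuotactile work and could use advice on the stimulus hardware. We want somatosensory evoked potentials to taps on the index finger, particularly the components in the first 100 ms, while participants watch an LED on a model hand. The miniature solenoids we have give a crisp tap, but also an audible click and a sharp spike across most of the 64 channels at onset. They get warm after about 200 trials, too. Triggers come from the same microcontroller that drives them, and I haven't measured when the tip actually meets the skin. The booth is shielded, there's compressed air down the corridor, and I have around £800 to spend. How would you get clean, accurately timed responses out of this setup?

I'd switch to a pneumatic tapper with the valve outside the booth, which takes the coil's interference, heat and most of the click away from the participant. Use a fast three-way valve, a filter regulator and 2 to 3 m of narrow, stiff tubing to drive a small membrane taped to the finger. Start with 20 ms pulses at low pressure and increase until the tap is distinct, within the membrane's rating. The parts should fit within £800. Keep the tubing short, because length softens the onset and smears early components.

Measure contact timing whichever device you use. Record a piezo disc at the tip and a photodiode on the LED alongside the trigger for 100 taps. Expect a pneumatic delay of roughly 10 to 20 ms. Shift your markers and LED onset by the measured delay, and aim for jitter of about 1 ms or less.

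The solenoids deserve an afternoon first, though. The spike is almost certainly electrical, which you can confirm by recording from a saline-soaked sponge while they fire. Try a separate battery supply, optically isolated triggers, twisted leads routed away from the cap and a flyback diode. Pulses of about 10 ms should limit heating. If the spike then ends well before 20 ms, keep them for their crisper tap and interpolate across it before filtering.

Either way, play masking noise through insert earphones and run a block with the tapper just off the skin to check for auditory responses. Include touch-only and LED-only trials, since visual activity also arrives within 100 ms. Collect about 400 to 500 trials per condition, 0.7 to 1.2 seconds apart, sampling at 2 kHz or more, and look for the P50 and N80 over contralateral CP3 or CP4.

If you need the N20, borrow an isolated electrical stimulator for the finger or median nerve. It feels less natural, but gives much clearer early responses.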